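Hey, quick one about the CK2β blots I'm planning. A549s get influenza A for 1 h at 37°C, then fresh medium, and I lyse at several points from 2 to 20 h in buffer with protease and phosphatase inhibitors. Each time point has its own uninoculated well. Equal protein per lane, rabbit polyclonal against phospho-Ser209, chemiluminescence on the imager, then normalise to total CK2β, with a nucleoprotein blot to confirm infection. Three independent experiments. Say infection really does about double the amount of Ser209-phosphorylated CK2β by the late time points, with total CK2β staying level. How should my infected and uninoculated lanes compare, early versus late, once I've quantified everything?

The main thing to ask is what separates each pair of wells besides infection. Ser209 phosphorylation can vary with the cell cycle, so confluence and fresh medium could move your baseline over 20 hours. Your time-matched controls cover that, provided they get the same medium changes, serum and any trypsin. Viral protein will also make up some of the late infected lysate, slightly diluting host protein at equal loading, but that affects phosphorylated and total CK2β alike and cancels in your ratio.

I also wondered whether the signal has room to rise in A549s. If more than half the protein were already phosphorylated, it couldn't double, but your supposition rules that out. The blot would have to hide a real increase through saturation or substantial recognition of unphosphorylated protein. Those errors wouldn't cancel on normalisation, but nothing here suggests either, and two-fold is comfortably within an imager's range. A short lysate dilution series and a phosphatase-treated lane would confirm it.

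So expect infected and uninoculated lanes to look similar early, with an infected-to-control ratio of phospho/total near 1, assuming the response hasn't yet begun. Late on, the infected phospho band should be about twice as strong as its matched control, with total CK2β level, giving a ratio near 2. Nucleoprotein should build up only in the infected lanes. Use background-subtracted, unsaturated exposures and divide each infected value by its own time point's control, since the uninoculated values needn't stay flat.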